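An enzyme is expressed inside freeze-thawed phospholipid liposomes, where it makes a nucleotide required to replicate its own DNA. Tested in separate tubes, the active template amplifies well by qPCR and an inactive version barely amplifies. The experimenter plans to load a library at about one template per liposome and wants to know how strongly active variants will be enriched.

A hasty estimate from the separate tubes could greatly overstate enrichment, because the inactive template has never had productive neighbors.

**1. Why would neighbors matter?**

Nucleotides can apparently escape despite their charge and support replication in other liposomes. Loading templates singly separates the genes but does nothing to retain their products.

**2. Which membrane should be tried first?**

Include 30 mol% cholesterol to tighten packing and lower permeability.

| Lipid | mol% | mg per 10 mg |
|---|---|---|
| DOPC | 35 | 4.13 |
| DOPE | 25.2 | 2.81 |
| DOPG | 8.4 | 1.00 |
| 18:1 cardiolipin | 1.4 | 0.32 |
| Cholesterol | 30 | 1.74 |

Enrichment may roughly double, but expect some sharing to persist. The evidence is narrow, leakage is inferred from replication, and the best cholesterol level is unknown, so test your own system.

**3. How should enrichment be established?**

First, encapsulate active and inactive templates separately, since premixing the DNA would confuse shared product with shared compartments. Incubate each population alone and in a 1:1 mixture made after the last thaw, always with DNase outside.

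Next, use template-specific qPCR to calculate A = E^(Ct_start − Ct_end), where E is the amplification factor per cycle. Enrichment is A_active/A_inactive in the mixture. If inactive DNA amplifies more there than alone, it is being cross-fed.

Replicate this with and without cholesterol, and choose the membrane that enriches best while yielding enough active DNA to recover. If cross-feeding stays high, try sequestering or diluting escaped product and retest.

Finally, confirm enrichment with premixed templates. If it drops, suspect co-encapsulation and use less DNA. Plan several library rounds, each multiplying the active-to-inactive ratio by roughly the enrichment factor.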